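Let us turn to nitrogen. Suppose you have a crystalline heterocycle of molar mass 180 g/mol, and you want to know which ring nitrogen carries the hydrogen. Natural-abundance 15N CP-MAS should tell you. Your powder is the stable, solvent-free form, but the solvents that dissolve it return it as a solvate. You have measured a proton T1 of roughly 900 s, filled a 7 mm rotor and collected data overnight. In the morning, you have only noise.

Mill the powder hard and dry with about 1.6 mol% anhydrous copper(II) chloride. Cross-polarization draws its signal from protons, so their recovery sets the pace whichever nucleus you observe. This treatment can take a proton T1 of many minutes down to about a second and leave the polymorph as it was. Signal-to-noise in a given time varies as 1/√T1, so you stand to gain around thirtyfold. Three extra nights would merely double it.

You may feel that a light grind without additives is safer, or that copper must enter from solution to be useful. Either instinct could cost you the experiment. Dry copper salt can relax the bulk, probably because the protons pass magnetization among themselves by spin diffusion.

Begin by taking a powder diffractogram and putting some material aside. Weigh out CuCl2 equal to the sample mass × (134.45/M) × x/(1 − x), where M is your compound's molar mass and x is 0.016. For 400 mg of our heterocycle, that is 4.9 mg. Run the ball mill at 30 Hz for 30 minutes with no liquid.

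Now take another diffractogram. If you see new reflections or an amorphous hump, start over with fresh powder and milder milling.

Then measure proton saturation recovery, spacing the delays logarithmically from 0.01 to 30 s, with a few much longer ones to expose material the copper has missed. Should recovery still be slow, increase the milling or the copper, and inspect both structure and linewidths again. Finally, collect the nitrogen spectrum, waiting 1.3 times the new T1 between scans.

These conditions come from a single system and have not been optimized. Metastable forms, solvates and readily amorphized solids may not survive, and a ring nitrogen might react with copper. Confirm your assignment, and any tautomer ratio, by an independent measurement on the powder you saved.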